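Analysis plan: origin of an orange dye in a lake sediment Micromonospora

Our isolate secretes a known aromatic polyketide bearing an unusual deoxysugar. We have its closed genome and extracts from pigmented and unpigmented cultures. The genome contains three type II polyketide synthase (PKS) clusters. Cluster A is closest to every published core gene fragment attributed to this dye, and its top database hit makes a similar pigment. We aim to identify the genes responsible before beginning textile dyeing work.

Core gene identity will serve only to shortlist candidates, because it reflects ancestry more than product structure. At moderate identity, the producer can trail on every gene and lack a database hit to a related pigment.

We will list the enzymes needed for the deoxysugar and search the whole genome by tblastn with characterized proteins, looking for a complete, grouped set near a glycosyltransferase. If B or C holds that set and a complete minimal PKS, we will provisionally assign it the entire dye. We will not retain A as the backbone source. Cooperation will be considered only if a required function is missing or experiments demand it. If nothing distinguishes the candidates, we will report the origin as unresolved.

Support for this rule is limited and varies among laboratories, so we will test the assignment. We will compare transcripts from all three clusters in pigmented and unpigmented cultures, then inactivate the ketosynthase that tracks production. Acceptance requires loss of the dye and its return on complementation.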